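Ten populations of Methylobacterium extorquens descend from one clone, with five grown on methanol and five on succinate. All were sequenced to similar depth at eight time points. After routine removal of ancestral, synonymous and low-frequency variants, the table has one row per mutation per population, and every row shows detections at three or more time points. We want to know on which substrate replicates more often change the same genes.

Pool each population's mutated genes and compare ordinary Jaccard similarities, J = |A∩B| / |A∪B|. The justification follows from how genes enter the lists.

Some mutations arise and stay detectable, while brief lineages and sporadic calling errors may be recorded just once. Let the first kind give two populations S shared genes in a union of U. Let the second add T further genes, each private to one population. Pooling then gives

J = S/(U + T) = (S/U) × U/(U + T).

When the last factor differs between treatments, equally repeatable lasting changes yield unequal scores. Neither a frequency cutoff nor subtracting chance overlap reliably removes that factor, so one would compare results with and without the once-detected mutations.

Here every mutation appears at least three times. Hence T = 0, the factor is one, and requiring two detections would return identical lists.

Average J within each substrate and take the difference. Because pairs share populations, test it by reassigning whole populations to two groups of five, and report the difference with its permutation P value.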